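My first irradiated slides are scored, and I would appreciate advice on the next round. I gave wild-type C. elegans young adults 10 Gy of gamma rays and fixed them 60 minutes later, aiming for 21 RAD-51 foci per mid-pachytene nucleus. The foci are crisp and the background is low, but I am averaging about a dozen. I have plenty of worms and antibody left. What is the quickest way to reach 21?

Raise the dose to about 23 Gy and keep your staining as it is. A dozen foci is normal for 10 Gy, and it takes around 30 Gy to reach 25. If you chose your dose from the familiar two or so breaks per Gy, that explains the gap: foci accumulate at about a third of that rate. From 10 to 30 Gy, total foci ≈ 5 + 0.7 × dose, which you can solve for 21.

Treat that as a first guess, since the response has not been consistent from lab to lab. To test it, run an untreated control alongside 10, 20, 30 and 45 Gy, using animals 22 to 24 hours beyond L4 and the same recovery time. Score a minimum of six gonads at each dose, drawn from two biological replicates. Stay out of late pachytene, where counts are lower. Pick the dose by interpolation and make sure it works on one more independent batch.

Avoid jumping to 60 Gy or beyond for good measure. Such doses put a larger share of foci in chromosome centers, so 30 Gy is the sensible ceiling if location matters.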